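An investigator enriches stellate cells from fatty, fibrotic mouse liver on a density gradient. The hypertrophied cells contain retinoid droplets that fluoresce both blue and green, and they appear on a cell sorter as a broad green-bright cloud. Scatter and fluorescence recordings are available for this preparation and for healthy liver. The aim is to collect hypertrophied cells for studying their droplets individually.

**Question 1. Droplets scatter light, so why not collect the most granular green cells?**

Most of those come out opaque, glowing throughout instead of in separate droplets. A fluorescence purity check accepts them anyway. Side scatter therefore needs an upper bound.

**Question 2. How is that bound found?**

Plot logarithmic green fluorescence against linear side scatter, which spreads out the bands. Use 561 nm scatter if available, to avoid droplet fluorescence excited at 488 nm. Gate above healthy and dim cells, then test-sort the medium and high bands. Examine 100–200 cells from each by phase contrast and fluorescence. Draw the bound where opaque cells start to predominate, and keep the medium band. Evidence is limited to one diet model and sorter, so this check matters.

**Question 3. How many events should be collected?**

Only about half will be intact. Divide the number needed by the product of the intact fraction and measured recovery, allowing two to three times the target before handling losses. Select visibly intact cells and use them that day.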